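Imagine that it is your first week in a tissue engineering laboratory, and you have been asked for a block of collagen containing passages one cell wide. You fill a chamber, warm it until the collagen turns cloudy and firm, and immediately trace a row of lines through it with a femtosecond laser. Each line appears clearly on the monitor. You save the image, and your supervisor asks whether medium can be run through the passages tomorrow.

Those lines appear because the focused pulses create bubbles, and the expanding bubbles shove the fibres outward. Your image therefore records where the gas is. It may be there for less than a minute or for as long as two hours, and afterwards the collagen has to keep the space open unaided. Collagen that has only just gelled fails at this, probably because its network is not yet sufficiently crosslinked. So you can have a lovely picture today and nothing to perfuse tomorrow.

What I want you to remember is that a gel can be set without being ready. Give it about 24 hours, kept wet, before it meets the laser.

That makes this a two-day job. On the first day, you anchor the gel by treating the glass and PDMS with aminosilane and then glutaraldehyde. You cast, let the collagen set, and put it away under buffer.

On the second day, you calibrate in equally old gel. Begin with a 40× water objective of 0.8 NA and 1.2–1.4 W at 800 nm. Halving the scan speed doubles the dose. Too little leaves a track a micrometre wide at most, while crossing the cavitation threshold opens something like 8 to 10 µm. Repeat this for every layer, since depth costs you width. For cells in single file, start around 8 µm and tune from there.

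Now write, and wait out the bubbles. Use confocal reflectance to see the cross-section, and half-micrometre fluorescent beads to prove that the passage is continuous. Cells go in last, because they would stop the beads. Should a passage prove shut, ask about gel age before you touch the pump.

Is a full day essential? The minimum is unknown, and the advice rests on qualitative evidence for 4 mg/ml rat-tail collagen. For another gel or a shorter wait, repeat identical lines across several ages and see how early they dependably survive and conduct beads.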